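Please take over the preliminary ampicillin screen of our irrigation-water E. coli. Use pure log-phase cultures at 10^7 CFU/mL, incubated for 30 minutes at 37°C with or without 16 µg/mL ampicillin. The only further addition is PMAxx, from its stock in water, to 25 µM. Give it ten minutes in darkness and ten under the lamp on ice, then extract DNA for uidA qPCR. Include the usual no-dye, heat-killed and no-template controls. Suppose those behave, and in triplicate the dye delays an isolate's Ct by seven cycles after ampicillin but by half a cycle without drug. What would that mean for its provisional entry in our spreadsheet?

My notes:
Seven cycles is roughly a hundredfold loss of amplifiable uidA, so about 99% of the template became accessible to dye after ampicillin. Half a cycle without drug is a modest background. That looks like wall failure followed by membrane rupture, but I should consider whether a resistant isolate could give me the same numbers.

Dye can enter living cells if something else weakens their envelope. Here there is no detergent, enhancer, chelator or solvent, since the stock is in water. The untreated cells also get the same dye, ice and lamp, and they largely exclude it. Handling might finish off cells whose walls ampicillin had already weakened, but that would still be a response to the drug. A resistant strain protected by its beta-lactamase should not have nearly its whole population in that state.

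Less growth, poorer extraction or PCR inhibition could also delay the treated sample. However, the seven cycles are measured against the no-dye sample from the same drug exposure, which shares those effects. The cultures are pure, so neither other organisms nor irrigation-water debris contributes. Thirty minutes is short for a beta-lactam, and the inoculum is fairly heavy, but both would tend to hide susceptibility. They would make me slower to interpret an isolate with no shift, whereas rapidly growing E. coli can plausibly lyse within that time.

That leaves the concentration, since 16 µg/mL is one dilution above the usual susceptible limit of 8. A borderline isolate could respond somewhat at that dose. Still, near-total permeabilization within half an hour is much more what I would expect well above the MIC than right at it, and a provisional entry does not claim an MIC anyway.

I'll enter the isolate as provisionally ampicillin-susceptible, with both Ct shifts and the exposure conditions beside it. Given agreeing triplicates and well-behaved controls, I'm fairly sure of the call, and it needs no extra work at this stage of the screen.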